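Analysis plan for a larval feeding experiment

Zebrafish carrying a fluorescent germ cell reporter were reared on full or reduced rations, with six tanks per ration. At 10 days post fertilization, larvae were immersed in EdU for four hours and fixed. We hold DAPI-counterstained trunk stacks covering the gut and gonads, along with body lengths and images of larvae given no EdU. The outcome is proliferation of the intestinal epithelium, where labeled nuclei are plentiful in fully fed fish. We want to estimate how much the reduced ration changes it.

An EdU percentage reflects DNA synthesis only if the cell type being counted incorporates the analog. In larvae of this age, germ cells can stay unlabeled after immersion despite multiplying, and bright neighboring tissue offers no assurance about them. Reports of this are inconsistent, so anyone extending the work to the germ line should check wild-type labeling against germ cell counts over time and stain for phospho-histone H3.

Our outcome concerns intestinal epithelium, which labels readily in our own controls. We will therefore use the standard EdU index.

1. We will code the files so that the scorer cannot see ration or tank. Damaged or incomplete stacks will be excluded before decoding.
2. We will define the same intestinal segment in every larva using anatomical landmarks, then outline its epithelium. Muscle, luminal contents and gonads will lie outside the outline.
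3. We will set the positive threshold from larvae given no EdU and apply it to both groups.
4. We will identify epithelial nuclei by DAPI, following them through adjacent slices so that each is counted once.
5. For each larva, we will compute 100 × EdU-positive epithelial nuclei / all epithelial nuclei.
6. We will average larvae within tanks, because ration was assigned by tank. We will compare the two sets of tank means with Welch's t-test and report the difference in percentage points with a 95% confidence interval.
7. We will plot the index against body length to show how any effect relates to overall growth. This will be a secondary analysis, since ration itself can alter length.

A lower index on the reduced ration will be read as a smaller fraction of intestinal cells synthesizing DNA during the four-hour exposure. That conclusion requires no additional proliferation marker.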